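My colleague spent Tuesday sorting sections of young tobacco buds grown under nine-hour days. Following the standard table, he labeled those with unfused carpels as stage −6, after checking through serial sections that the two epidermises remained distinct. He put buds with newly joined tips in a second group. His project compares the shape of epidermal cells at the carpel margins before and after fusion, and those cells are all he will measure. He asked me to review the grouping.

The grouping is sound, and he can start measuring.

Sorting by open carpels causes trouble when the label is used to infer what another organ is doing. Tobacco carpels close slowly, and under short days the anthers gain an inner tapetum roughly two days before the tips fuse. Someone who read stage −6 as meaning that no tapetum had formed would therefore collect a mixture of anther stages. That person would need to score both organs in each bud and align them by pistil length or age.

My colleague, however, measures only the carpel margins, and his question is how their cells differ on either side of fusion. The feature he sorted by is the very event he is studying, and he observed it directly. Whatever the anthers contain, no bud would move from one group to the other. His serial sections also distinguish tips that merely touch from tips that have joined.

I advised him to keep both groups, state his fusion criterion, and compare cell shapes as planned.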